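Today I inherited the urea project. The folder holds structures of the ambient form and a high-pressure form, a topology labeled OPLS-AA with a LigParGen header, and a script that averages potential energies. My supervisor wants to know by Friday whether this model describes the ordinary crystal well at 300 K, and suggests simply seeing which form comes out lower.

That ranking assumes both runs remain the crystals I started with. The header makes me doubt it. LigParGen computes its own charges, and for urea they are much stronger than the tabulated ones, so I effectively have another force field. I should expect the ambient form to collapse into a dense glassy solid, which my script would happily treat as a polymorph. Neither a good minimized cell nor a plausible cohesive energy would warn me.

I'll build a second topology with tabulated OPLS-AA and compare the charges. Each model and form gets a supercell of roughly 5 × 5 × 5 and at least 10 ns at 300 K and 1 bar, with independent axis scaling.

Before averaging anything, I'll view the frames. Equivalent axes wobbling around one mean are fine, while lasting separation with order means distortion. Jumbled molecules that cannot move or turn mean an amorphous solid, and I'll reject that model. Warmer repeats will help expose trapping.

On Friday I can only call the charges a likely cause, unless I also vary them alone.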